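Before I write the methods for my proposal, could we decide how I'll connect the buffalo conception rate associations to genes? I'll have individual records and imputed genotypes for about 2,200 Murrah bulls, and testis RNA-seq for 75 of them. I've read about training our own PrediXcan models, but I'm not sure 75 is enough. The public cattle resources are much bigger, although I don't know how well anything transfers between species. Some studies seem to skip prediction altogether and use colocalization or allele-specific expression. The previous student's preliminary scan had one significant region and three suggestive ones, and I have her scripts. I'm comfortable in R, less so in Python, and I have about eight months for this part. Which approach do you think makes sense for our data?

I'd make colocalization the main approach, supported by allele-specific expression (ASE). With 75 samples, PrediXcan would give usable models for only the most strongly regulated genes, and you have just four regions to explain.

- In months 1 and 2, rerun the GWAS from the existing scripts with a mixed model, such as GCTA's. Adjust conception rates for herd, season and inseminator, and account for unequal insemination counts. Additive scans can miss recessive fertility loci, so also test 1/0/0 and 0/0/1 genotype codings where homozygotes exceed 0.5%, keeping each variant's smaller P and checking for inflation.
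- In months 3 and 4, map testis eQTLs and splicing QTLs (from LeafCutter ratios) within 1 Mb of each gene using MatrixEQTL, with MAF above 0.1, age, about three genotype PCs and five to ten expression factors.
- In months 5 and 6, run coloc, taking H4 above 0.8 as support and checking prior sensitivity. Where recessive peaks are stronger, use those statistics, including in any TWAS. This is approximate, but they can tag the same haplotype as an additive QTL. Test ASE in bulls heterozygous for each lead variant, using STAR's WASP filtering to limit reference bias.

That leaves two months for delays and writing, and needs only R and command line tools. Use CattleGTEx for supporting evidence on orthologues, because its SNP weights are unlikely to transfer to buffalo. If reviewers expect a TWAS, FUSION runs in R and can be an exploratory analysis of heritable genes.

Write a fallback into the proposal: where colocalization is inconclusive, as it may be for the suggestive regions, you will rank genes by fine-mapping, coding consequences and testis specificity.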